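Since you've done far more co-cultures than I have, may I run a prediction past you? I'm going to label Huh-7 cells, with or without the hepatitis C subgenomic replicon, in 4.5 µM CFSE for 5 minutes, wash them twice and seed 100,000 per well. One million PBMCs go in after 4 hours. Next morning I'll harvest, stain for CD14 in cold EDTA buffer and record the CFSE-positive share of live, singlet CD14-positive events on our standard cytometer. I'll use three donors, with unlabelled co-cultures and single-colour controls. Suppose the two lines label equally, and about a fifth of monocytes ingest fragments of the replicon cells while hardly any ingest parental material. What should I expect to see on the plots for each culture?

I'll start from what the cytometer sees, which is fluorescein associated with a CD14-positive event, however it got there.

My first thought is leaked dye, since freshly labelled cells shed a good deal in the first hours. But after two washes and four hours in medium, most of what escapes is hydrolysed or already conjugated, and enters other cells poorly. Monocytes may drink a little, giving a small shift of the whole population. With equal labelling, that should be similar in both cultures, and it would have to rival the signal from a piece of a very bright cell to obscure uptake. I think that unlikely, and the lymphocytes and labelled parental culture will help reveal any background.

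I also wonder about monocytes merely sticking to Huh-7 cells. Cold EDTA and singlet gating should remove most such pairs, and survivors would have high scatter and whole-cell brightness. Small surface-bound fragments could still count, but without ingestion I'd expect only a thin scatter of positives, well short of a fifth.

Could real uptake be hidden? Fluorescein dims in acidic phagosomes, and digestion continues overnight. Still, I'd roughly estimate the labelled cells at a thousand times monocyte background or more, so a fragment holding a few percent of a cell should survive several-fold quenching. I might lose the smallest or oldest meals, which would trim the percentage without removing the contrast.

So on CD14 against CFSE, I'd expect the parental culture to show one essentially negative monocyte cloud, perhaps slightly above the unlabelled control, with a few percent positive at most. The replicon culture should show that same cloud plus a broad CFSE-positive shoulder or tail holding about 20% of monocytes, or somewhat fewer, mostly dimmer than intact Huh-7 cells. I'd place the gate just above the main cloud in each donor's labelled parental culture.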